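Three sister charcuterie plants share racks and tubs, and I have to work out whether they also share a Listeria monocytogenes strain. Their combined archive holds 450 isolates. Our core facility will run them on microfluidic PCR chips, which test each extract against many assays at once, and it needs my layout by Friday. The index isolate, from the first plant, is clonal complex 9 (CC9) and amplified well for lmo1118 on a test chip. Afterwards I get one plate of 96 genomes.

A quick table of lmo1118 positives could declare a plant free of the strain when it is established there. The gene can be deleted within a clone, and a rack might have carried over just the variant without it. Success with the index isolate does not protect me from that. My layout has to show what the negatives are.

I will gather each plant's history of complexes, or use those typical of charcuterie, and give them all positions beside the CC9 assay. I will also look for marker loss in any old genomes. On plates I would test sequentially from the commonest complex down, but the chip does everything together.

Calibration deserves the most care, because every added assay is another chance to reject a match through a stray signal. Known positive and negative isolates must go on these chips at the archive's DNA concentration. Each cycle threshold limit belongs slightly above the early group of genuine positives. Numbers borrowed from another instrument may not transfer.

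I will then sort the results into CC9 positives, isolates clearly belonging elsewhere, and unassigned isolates, including those with intermediate signals. Only the second group is eliminated. After species confirmation, the unassigned group gets wells reserved on the sequencing plate. CC9 positives spanning plants and years take the rest, apart from a handful of eliminated isolates to audit the calls. Many unexpected complexes could overfill the plate, in which case I will sample both retained groups and list the remainder as unresolved. Sharing will be judged by distance from the index genome, ignoring marker status.

Finally, with P marker positives, U unassigned isolates, and a proportion f of the sequenced unassigned proving CC9, my estimated miss rate is Uf/(P + Uf). I need that figure because little is known about how widespread heavy loss is. For each miss I will look for lmo1118 in the raw reads, as assemblies can drop it, to tell a missing gene from a failed reaction.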